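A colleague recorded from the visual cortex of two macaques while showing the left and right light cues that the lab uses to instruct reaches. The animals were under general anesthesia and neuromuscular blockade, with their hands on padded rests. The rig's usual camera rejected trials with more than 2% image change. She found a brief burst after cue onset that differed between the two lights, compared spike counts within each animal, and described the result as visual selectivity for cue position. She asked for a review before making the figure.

Her reading is sound. An early burst needs more scrutiny when an awake animal is waiting to use an instructed hand, because twitches too small to trip the camera can differ by instruction and drive neurons. In that case, one would first decode the instruction from each animal's residual motion. These animals were anesthetized and paralyzed, so they were neither issuing reach commands nor moving their hands in response to the cue. The spike count comparison answers her question, and she can make the figure as planned.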